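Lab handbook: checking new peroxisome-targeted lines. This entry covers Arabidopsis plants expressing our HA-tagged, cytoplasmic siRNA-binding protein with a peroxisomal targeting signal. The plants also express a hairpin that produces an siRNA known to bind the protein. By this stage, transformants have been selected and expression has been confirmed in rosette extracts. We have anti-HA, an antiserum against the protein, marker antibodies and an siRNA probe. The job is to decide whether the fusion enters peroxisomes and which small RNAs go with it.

Base the decision on RNA delivery. A working HA fusion can be abundant in total extract and nearly invisible in peroxisomes, because its level there also depends on survival and retention.

1. Grow matched lines with and without the signal, which must be exposed at the extreme C-terminus. Include an untagged version, since our antiserum can detect it. For proteins without an antibody, keep the tag minimal as a precaution.
2. Purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample. Recover RNA and protein from each preparation so that the measurements correspond.
3. Blot separately for the fusion and hydroxypyruvate reductase. Load more peroxisomal protein for the fusion, choose the amount with a loading series, and report both loads. A load suited to the marker may miss the fusion, even with our antiserum.
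4. Probe for the hairpin siRNA across biological replicates. This is the deciding test, and it should appear in peroxisomes only with the signal. Confirm that both lines have it in total extract and show comparable marker recovery, so that missing RNA or a poor preparation cannot explain the difference.
5. Keep lines that deliver cargo, however weak their protein band. If neither is detectable, record import as unproven and consider a buried C-terminus.
6. Compare the cargo with an immunoprecipitate of the identically tagged, untargeted protein. Peroxisomes may reveal additional RNAs, probably because cargo builds up and stays enclosed. Check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in.

Cargo measures neither affinity nor the fraction of fusion imported. The approach is established only for small RNAs that survive inside peroxisomes, and it is less suitable for proteins acting outside the cytoplasm. Evidence for the tag effect is thin and its mechanism is unknown, so test every new fusion.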